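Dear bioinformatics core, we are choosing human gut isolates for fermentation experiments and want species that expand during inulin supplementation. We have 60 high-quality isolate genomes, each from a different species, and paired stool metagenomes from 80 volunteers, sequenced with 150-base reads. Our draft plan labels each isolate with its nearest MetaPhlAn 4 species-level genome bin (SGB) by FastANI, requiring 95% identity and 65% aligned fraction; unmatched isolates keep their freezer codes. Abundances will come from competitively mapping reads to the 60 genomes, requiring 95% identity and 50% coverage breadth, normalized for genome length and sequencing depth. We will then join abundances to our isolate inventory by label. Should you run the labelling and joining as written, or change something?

What could make an isolate appear to expand on inulin when its species had not? A wrong name is my first thought, so I need to follow where the names go. If abundances came from MetaPhlAn profiles, a mistaken SGB assignment would attach another organism's trajectory to the isolate, and unmatched isolates would vanish at the join. Here, though, reads are mapped to the isolate genomes themselves. Both tables inherit their labels from the same 60 genomes, so even an imperfect name leads back to the right tube, and a freezer code works equally well.

Could two isolates receive one label? Both would have to lie within 95% identity of the same SGB representative and have it as their nearest match. With one isolate per species, that requires an unusually close pair, and it would show as a repeated name in a 60-row inventory. The 65% aligned fraction excludes matches resting on a shared plasmid or island, and high-quality genomes should meet it comfortably against their own species.

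The stronger rival is a relative missing from the reference set, whose reads land on one of our genomes. Individual 150-base reads from conserved genes can pass 95% identity, but they cluster in limited regions and will seldom cover half a genome. Very close relatives may contribute some signal, which is an ordinary limit of species-level mapping and is unaffected by the labelling.

Finally, a rare species could cross the breadth threshold simply because one sample was sequenced more deeply. That adds noise near the detection limit, but a consistent expansion across 80 pairs would need depth to track supplementation, and nothing here suggests it does.

I would run the labelling and joining as written. I am confident in this because each abundance is measured against the isolate's own genome and stays attached to it, whether or not it receives an SGB name.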